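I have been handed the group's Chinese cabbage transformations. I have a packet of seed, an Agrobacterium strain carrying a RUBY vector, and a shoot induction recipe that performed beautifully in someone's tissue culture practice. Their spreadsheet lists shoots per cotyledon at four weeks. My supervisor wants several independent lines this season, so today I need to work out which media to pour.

Those counts come from uninfected tissue, so I should expect to lose about half once bacteria are involved. Simply copying the recipe would leave that loss unaddressed.

My key decision comes before sowing. Tenoxicam lowers plant immunity, and my instinct would be to add it at co-cultivation. However, it helps neither there nor during shoot induction. Given to the donor seedlings, it can return a third or so more shoots.

Infection also pushes the best NAA concentration upward. I will run a pilot on inoculated explants with the inherited level and several above it, keeping cytokinin steady. Then I will work in this order.

1. I will germinate sterilised seed on 50 µM tenoxicam and pour all subsequent media without it.
2. I will cut off the cotyledons and dip their petioles for about two seconds in Agrobacterium at an OD600 of 0.2.
3. I will co-cultivate them in the dark for three days at 23 °C.
4. I will move them, about ten per plate, onto medium with cytokinin, my chosen NAA level, silver nitrate and an antibiotic to clear the bacteria. They will grow at 25 °C with 14 hours of light.
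5. I will skip kanamycin and hygromycin, which would cost more shoots. RUBY lets me pick positives by their red colour.
6. I will count at 25–30 days, then root and genotype the red shoots, labelling each by explant because siblings may share an event.

The timing rests on little evidence at a single dose, and the culture settings are merely workable. I therefore want treated and solvent-control seedlings, each supplying three replicates of 50 explants, plus an uninfected set. Total shoots divided by explants will give regeneration efficiency, and positive shoots divided by explants will give transformation efficiency. I cannot promise extra independent lines from total counts alone.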